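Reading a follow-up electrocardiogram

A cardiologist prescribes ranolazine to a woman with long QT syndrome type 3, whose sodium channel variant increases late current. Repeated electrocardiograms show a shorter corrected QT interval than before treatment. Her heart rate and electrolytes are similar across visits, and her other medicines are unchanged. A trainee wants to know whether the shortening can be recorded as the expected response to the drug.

Such tracings arise because excess late sodium current delays ventricular repolarization, and reducing it shortens QT. A different expectation is needed in isolated mouse ventricular myocytes, where 30 µM ranolazine can prolong the action potential despite blocking that current. These recordings come from a human, with different repolarizing currents, and ranolazine is known to shorten QTc in her condition.

The ordinary reading therefore stands. Measure QT in the same lead, apply the same rate correction, subtract baseline QTc from treatment QTc, and record the decrease as consistent with the intended effect.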